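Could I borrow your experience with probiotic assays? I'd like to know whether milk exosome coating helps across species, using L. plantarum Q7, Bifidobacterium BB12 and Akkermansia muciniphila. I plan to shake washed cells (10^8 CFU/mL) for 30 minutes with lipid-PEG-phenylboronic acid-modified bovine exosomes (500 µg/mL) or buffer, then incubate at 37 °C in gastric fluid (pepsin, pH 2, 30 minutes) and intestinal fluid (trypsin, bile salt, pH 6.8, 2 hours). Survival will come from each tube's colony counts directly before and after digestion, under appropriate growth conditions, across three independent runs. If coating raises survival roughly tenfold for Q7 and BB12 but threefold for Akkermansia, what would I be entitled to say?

A washed cell first spends half an hour being shaken while boronic acid groups attach vesicles to its surface sugars. Could that kill it or stop it forming a colony? Your baseline is taken after coating, so cells lost at that stage drop out of both counts. To create a false tenfold benefit by selection, coating would have to remove about 90% of the population while sparing the acid-tolerant cells. That is unlikely for milk vesicles bound reversibly to the surface, and it would be obvious in your starting counts.

The cell might also become tethered to its neighbours. A clump plates as one colony, and when it meets pH 2 the boronate bonds weaken, so it could separate and mimic better survival. However, clumps would need to average roughly three to ten cells to explain your results, and the probable large excess of vesicles favours covering cells over bridging them. This too would show as a matching drop in coated starting counts relative to buffer.

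For Akkermansia and BB12, shaking and transfers also bring oxygen, so they may reach the acid somewhat stressed. Both generally tolerate brief exposure, and the buffer cells make the same journey. This could shift the size of the benefit between strains, but is unlikely to create it. After acid, bile and trypsin, your plates measure what you care about, which is whether the cell can still divide.

With similar starting counts in both arms, you could say that the modified exosome treatment improved survival through simulated digestion in all three strains, roughly tenfold for Q7 and BB12 and threefold for Akkermansia. Give the absolute survival percentages too, since a strain that already survives well has less room to improve. The result supports a benefit across these three species, although one strain of each cannot establish a species ranking, and a buffer comparison credits the whole formulation without separating exosomes from linker.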